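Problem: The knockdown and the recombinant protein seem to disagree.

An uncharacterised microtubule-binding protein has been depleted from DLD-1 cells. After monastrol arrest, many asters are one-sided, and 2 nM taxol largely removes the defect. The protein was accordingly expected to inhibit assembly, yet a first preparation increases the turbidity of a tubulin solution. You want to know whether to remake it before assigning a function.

Likely cause: Both observations may be correct. One-sided asters that respond to taxol can appear when an assembly-promoting protein is lost. They signal altered spindle microtubule dynamics without revealing the direction.

Action: Keep the preparation and run these checks.

1. Examine the turbid sample under a microscope to distinguish filaments from aggregates or bundles. Look for assembly under conditions where buffer and BSA give none.

2. Hold cells on ice for an hour, rewarm, and follow prometaphase spindle volume from time zero, allowing for any cold-resistant remnants. A lag in depleted cells suggests that the protein assists assembly.

3. Polymerise 12 µM tubulin for one hour without taxol, using zero to about 5 µM protein. After 30 minutes of chilling, spin cold. A rise in pellet/(pellet + supernatant) indicates stabilisation.

Interpretation: If cells and purified components both indicate a promoter, report it as one. Depletion might still accelerate individual plus ends indirectly, which mitotic EB3 tracking can test.

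Limits: How often aster shape misleads is unknown, and findings differ among laboratories, so verify this explanation in your line.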